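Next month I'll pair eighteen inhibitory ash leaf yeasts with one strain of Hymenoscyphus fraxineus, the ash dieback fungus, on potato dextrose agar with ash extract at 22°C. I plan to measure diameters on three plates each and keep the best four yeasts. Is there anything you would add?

Colonies that yeasts inhibit by about a third can either regrow or fail entirely on fresh medium, and diameter won't tell you which. After measuring, replate equal pathogen plugs from every dish. Score two-week regrowth as a percentage of the untreated control, and call zeros kills only if washed, yeast-free mycelium also fails.

Add a second strain, because yeasts that stop one regrowing leave another largely viable. Judge inhibition against a non-antagonistic yeast, which itself takes roughly 15–30% off growth. Choose your four using both readouts, including killers and reversible inhibitors.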